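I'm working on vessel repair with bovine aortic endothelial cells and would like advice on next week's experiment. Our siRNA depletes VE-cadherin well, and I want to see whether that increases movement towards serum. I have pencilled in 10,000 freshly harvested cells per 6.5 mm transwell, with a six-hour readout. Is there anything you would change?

Yes, build a connected layer first. Scattered, newly harvested controls have no VE-cadherin junctions either, so they may migrate just like your depleted cells. Start with 40,000 per insert and rest them there for about 12 hours, with both chambers free of serum, insulin and IGF1. Then carry the undisturbed inserts into 10% serum for your six hours. This timing is borrowed from melanoma, and endothelium can tolerate starvation poorly, so pilot it and confirm that controls are alive, with VE-cadherin along their borders, at transfer.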